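A fly that sleeps more while certain neurons are activated, and less afterward, is easily taken to be compensating for extra rest. Yet the supposedly brain-specific genetic driver can also reach nerve cord cells, which probably cause the later drop. In general, whatever unnoticed cells contribute under a shared label gets assigned to the intended ones.

**Worked case**

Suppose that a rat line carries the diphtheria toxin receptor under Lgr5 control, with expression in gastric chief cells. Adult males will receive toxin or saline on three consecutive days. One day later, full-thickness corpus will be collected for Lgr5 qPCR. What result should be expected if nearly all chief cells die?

Lgr5, like the driver, is being trusted to report on a single population. The counterparts of the cord neurons are surviving gland cells, although here the treatment itself may make them positive. Surveying healthy animals would therefore miss them, and killing would be underestimated.

In mice on this schedule, Lgr5 mRNA can show no decline despite near-total chief cell loss, probably through induction in survivors. Laboratories disagree even about mice, so a flat result in rats is only a possibility to test. Rely on neither Lgr5 qPCR nor in situ hybridization for confirmation. Count cells stained for gastric intrinsic factor per gland in both groups, verify their absence histologically, and compare those counts with Lgr5 at several harvest times.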